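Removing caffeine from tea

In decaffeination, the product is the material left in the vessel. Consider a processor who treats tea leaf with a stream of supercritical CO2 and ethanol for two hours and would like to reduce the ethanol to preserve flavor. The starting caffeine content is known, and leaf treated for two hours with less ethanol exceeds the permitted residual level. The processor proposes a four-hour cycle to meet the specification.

The caffeine present in the leaf is not necessarily the amount a given fluid can remove. Extrapolating toward zero residual caffeine assumes that it is. A weaker fluid may stall with caffeine remaining, although it may instead keep working and almost match the stronger one. Both behaviors are reported for plant materials, so the processor must find out which occurs in this tea.

Sample the extract in consecutive fractions for at least four hours at each ethanol level. With a calibrated assay, calculate the cumulative caffeine removed per gram, Y, and plot it against solvent used per gram, F. Fit Y = A × (1 − exp(−kF)), estimating both the ceiling A and the rate constant k anew for each level.

Subtract the low-ethanol A from the starting content. If the remainder exceeds the specification, longer cycles are unlikely to help, and stronger conditions are needed. If late fractions are still rich, A is poorly determined, so extend the run and judge the benefit from those fractions. Verify the chosen cycle by assaying the treated leaf.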